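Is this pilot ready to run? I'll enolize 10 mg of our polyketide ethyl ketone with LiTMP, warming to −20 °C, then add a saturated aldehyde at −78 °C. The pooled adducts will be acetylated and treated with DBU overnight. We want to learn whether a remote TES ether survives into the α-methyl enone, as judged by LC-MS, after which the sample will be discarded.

You're carrying a mixture through a step that may not erase its history, so the early conditions could affect which isomer emerges. With ketones like this, enolization above −30 °C can leave about 25% Z enone, probably by changing the proportions of aldol diastereomers.

That matters when the answer or the next reaction depends on alkene geometry. Yours depends on molecular mass. E and Z enones weigh the same, and either one becomes 114 mass units lighter on replacing TES with hydrogen. You may well make both, but they are equally valid evidence of whether the group survives, and neither is going further.

Run it as written, and look for the masses of the intact and desilylated enone.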